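Does weak labelling mean that a site is buried? Biochemists probe new protein chains with a bulky tag that cannot reach deep into the ribosome. Yet even sites outside label to a different ceiling in each construct, possibly through shielding, so an extended chain can seem compact. Each reading needs judging against its own range.

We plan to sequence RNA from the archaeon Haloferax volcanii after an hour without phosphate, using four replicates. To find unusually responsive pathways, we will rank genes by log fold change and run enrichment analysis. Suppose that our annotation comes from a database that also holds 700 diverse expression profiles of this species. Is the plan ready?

The ranking puts items with potentially different ranges on one scale. Wherever that happens, wide range can pass for strong effect.

| Ribosome assay | Expression ranking |
|---|---|
| Construct | Gene |
| Fraction labelled | Fold change |
| Own ceiling | Usual variability |
| False compaction | False unresponsiveness |

In bacteria, habitually variable genes give larger fold changes, so constrained pathways get overlooked. In an archaeon, that is a suspicion to check first.

Variability is no fixed ceiling to divide by, so use regression. From the 700 profiles, estimate each gene's plasticity: its standard deviation of log expression, corrected for mean expression. If this correlates positively with absolute log fold change among significant genes, fit the trend on log axes, separately for rising and falling genes, and remove it. Run enrichment on both rankings, and confirm new hits independently.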